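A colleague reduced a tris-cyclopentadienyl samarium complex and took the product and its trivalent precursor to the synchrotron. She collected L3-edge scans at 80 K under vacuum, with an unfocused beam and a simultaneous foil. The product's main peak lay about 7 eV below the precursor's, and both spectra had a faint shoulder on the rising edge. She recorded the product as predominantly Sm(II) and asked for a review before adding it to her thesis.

Most people would first compare the positions of the white lines, the main absorption peaks, and for this compound that is the right test.

Peak position becomes unreliable when reduction puts the electron into a diffuse 5d orbital, as it does in the tris-cyclopentadienyl complexes of Gd, Tb, Dy, Ho, Er and Lu. The white line then usually falls by just 0.2–1 eV, or about 2 eV for Lu, so an intact sample looks oxidized. Those compounds are checked with the second derivative, in which a precursor minimum 2–3 eV below the peak disappears on reduction.

Her metal, however, is samarium. Sm(II) is 4f⁶5d⁰, and adding an electron to the compact 4f shell lowers the white line by 7–8 eV. That is far larger than ordinary calibration error and agrees with her spectra. Sm(II) also keeps its rising-edge shoulder, so that feature is no sign of oxidation.

She can finish the analysis in the ordinary way.

1. Align each scan to its foil and normalize both compounds identically, so that they share an energy scale and their intensities can be compared.
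2. Locate each white-line maximum where dμ/dE = 0, and report the difference between product and precursor.
3. Inspect the product's spectrum 7–8 eV above its white line. Any substantial Sm(III) contamination will give a peak there, at the precursor's position.
4. Overlay the first and last scans. Growth at the trivalent position would indicate oxidation during measurement, in which case only the unchanged early scans should be averaged.
5. If the thesis needs a numerical purity, calibrate the trivalent signal against known mixtures before quoting one.

Her cold sample, vacuum and unfocused beam were appropriate for an air-sensitive compound. The large shift supports her assignment of predominantly Sm(II), and she can write it up on that basis.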